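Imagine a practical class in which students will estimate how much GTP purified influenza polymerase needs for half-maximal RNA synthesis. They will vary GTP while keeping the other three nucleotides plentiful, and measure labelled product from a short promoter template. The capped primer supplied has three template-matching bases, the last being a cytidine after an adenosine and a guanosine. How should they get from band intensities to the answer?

First establish that the enzyme can use the primer in the intended mix, because everything else follows from that. Product accumulates at a rate equal to the number of productively primed enzymes multiplied by the rate at which each makes RNA. If the first factor is near zero, the bands say nothing about the second.

That is the difficulty with Tilapia Lake Virus polymerase and an uncapped three-match primer on its segment 9 promoter. Product is faint with ATP and UTP and undetectable with all four NTPs, so a two-match primer is needed. Poor seating combined with CTP competition is the best current guess at why.

Here, however, the enzyme is influenza polymerase. Its template lies one position deeper in the active site, and this capped primer works as well as its shorter counterpart. The ordinary treatment therefore applies.

At an early time t, background-corrected product P gives the rate v = P/t. For a saturating response, v = Vmax[GTP]/(K + [GTP]), where K is the half-maximal concentration. Keep the supplied primer and fit that curve.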